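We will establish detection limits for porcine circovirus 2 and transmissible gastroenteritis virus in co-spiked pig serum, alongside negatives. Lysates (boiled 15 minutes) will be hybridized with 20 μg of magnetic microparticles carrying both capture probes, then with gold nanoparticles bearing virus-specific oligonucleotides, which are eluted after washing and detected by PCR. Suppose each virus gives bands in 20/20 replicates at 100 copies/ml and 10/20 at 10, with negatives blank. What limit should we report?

The first thing I would consider is whether sharing a bead weakens the two capture probes enough to hide low levels of virus. Roughly, 20 μg of micron-sized particles is ten million beads, carrying something like a trillion probes or more. Dividing that surface between two sequences still leaves an enormous excess over the tens or hundreds of genomes present. Capture could be somewhat slower, but serious obstruction would require something like strong complementarity between the probes, which your results give no reason to suspect. More importantly, you are measuring the limit with the dual-probe beads and both viruses present, so any such loss is already included. The same applies to any damage to the TGEV RNA during boiling.

The other concern is that PCR detects the oligonucleotide tags, so gold particles sticking nonspecifically could give bands without virus. To explain your results, that background would have to appear in a substantial fraction of reactions. Blank negatives taken through the same procedure, together with a hit rate that falls on dilution, argue against it. Patchy detection at 10 copies/ml is what we would expect when an aliquot contains only a few genomes and recovery is incomplete.

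I would report a detection limit of 100 copies/ml for each virus in co-spiked pig serum, defined as the lowest tested concentration detected in at least 95% of replicates. Give the 20/20 result, the number of negatives and the serum volume per test, and describe 10 copies/ml as detected in 50% of replicates. The actual 95% point probably lies between the two levels. You would only need intermediate concentrations, such as 25, 50 and 75 copies/ml, if you wanted to claim a lower limit.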